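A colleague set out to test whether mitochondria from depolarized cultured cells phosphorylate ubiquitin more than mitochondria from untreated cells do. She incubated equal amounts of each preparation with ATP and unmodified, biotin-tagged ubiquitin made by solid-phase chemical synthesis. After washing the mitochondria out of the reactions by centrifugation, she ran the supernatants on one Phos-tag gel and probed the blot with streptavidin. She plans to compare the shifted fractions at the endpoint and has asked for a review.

Her plan is sound. An endpoint shift can mislead when the substrate carries phosphate before the assay begins. That can happen to protein expressed in E. coli, even protein without a kinase domain, and it calls for phosphatase treatment, repurification and subtraction of the remaining baseline.

Her ubiquitin, however, was assembled chemically without phosphate and never passed through a host cell. Streptavidin also distinguishes it from any native ubiquitin brought in with the mitochondria. Phosphate on the tagged protein must therefore have been added during the incubation. Pretreating and repurifying the stock would only cost time and material.

She should go ahead and calculate slow/(slow + fast) for each lane from an unsaturated exposure, then compare depolarized with untreated samples across independent preparations. The usual checks still apply: an ordinary gel confirms even loading, and phosphatase treatment of a finished reaction confirms that the shift is due to phosphate. She can report the result as net ubiquitin phosphorylation by each mitochondrial preparation, reflecting both its kinases and its phosphatases.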